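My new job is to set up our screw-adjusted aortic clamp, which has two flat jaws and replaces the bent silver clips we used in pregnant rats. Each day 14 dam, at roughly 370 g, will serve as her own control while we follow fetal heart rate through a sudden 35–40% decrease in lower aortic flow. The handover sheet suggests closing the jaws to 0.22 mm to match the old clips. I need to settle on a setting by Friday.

A 0.22 mm slit will nearly shut this aorta whichever device forms it. I would lose around 85% of flow, although such gaps are popularly linked with 40%.

I will begin at 0.43 mm, which is unverified for these jaws. With a transit-time probe downstream and anesthesia steady, I will record pilot dams for ten minutes open and five minutes clamped, then compute 100 × (1 − clamped flow / open flow). Because flow responds nonlinearly, I will turn the screw only slightly between attempts, loosening above 40% and tightening below 35%.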